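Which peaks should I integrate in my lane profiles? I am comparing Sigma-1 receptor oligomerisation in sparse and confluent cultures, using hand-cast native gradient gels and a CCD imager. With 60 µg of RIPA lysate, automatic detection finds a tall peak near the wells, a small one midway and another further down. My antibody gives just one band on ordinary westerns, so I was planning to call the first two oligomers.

Your tall peak is probably non-specific, and including it would exaggerate oligomerisation. Ordinary westerns cannot validate an antibody for native gels, where different epitopes are exposed. Such a peak can fade at around 25 µg, but the deciding test is whether it persists in equally loaded knockout lysate. Run that yourself, as this behaviour is not widely tested.

Integrate only peaks the knockout loses, normally the middle (oligomer) and lowest (protomer), and divide each by their sum. Confirm them by treating live cells with the antagonist BD-1047 (2 µM, three hours), which should enlarge the middle peak and shrink the lowest.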